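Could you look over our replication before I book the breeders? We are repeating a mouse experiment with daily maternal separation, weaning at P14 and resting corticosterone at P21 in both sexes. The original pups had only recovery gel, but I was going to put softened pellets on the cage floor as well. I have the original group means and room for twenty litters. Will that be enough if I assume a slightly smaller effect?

Settle the food first, because those pellets could remove much or all of your effect. Low-protein, vitamin-free gel alone tends to lower weight and raise corticosterone, possibly through malnutrition. Adding chow weakens the response, and moistened chow alone leaves pups near control values. A small discount will not cover that.

To replicate, match the gel's formulation, amount, feeding window and absence of chow, checking the current composition sheet. Describe the model as combined separation and nutritional stress. Agree on humane endpoints for poor growth, and log rescue chow as a treatment change. If you want well-nourished pups, use moistened chow and consider behavior or stress reactivity.

The evidence comes from one strain, so pilot several litters per candidate diet alongside normally reared controls. You then need about 16 × (SD/difference)² litters per group for 80% power at two-sided α = 0.05, using the SD of litter means. A near-zero difference calls for another diet or outcome. Also plot corticosterone against weight by diet and sex, since elevation confined to light pups would suggest a nutritional contribution.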